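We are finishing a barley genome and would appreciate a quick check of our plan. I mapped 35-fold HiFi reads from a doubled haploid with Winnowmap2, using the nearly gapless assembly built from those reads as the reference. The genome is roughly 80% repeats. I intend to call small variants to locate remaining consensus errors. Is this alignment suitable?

Yes, carry on with Winnowmap2. The case for preferring minimap2 arises when a plant contains sequence its reference lacks, because the resulting reads get placed confidently on other repeats and mimic variants. Your reference is a nearly complete assembly of these very reads, so that source of error is essentially absent, and the aligner ranking is not established for this use. Call variants with your normal quality and depth filters, inspect sites where most reads contradict the consensus, and confirm proposed corrections against read k-mers before applying them.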